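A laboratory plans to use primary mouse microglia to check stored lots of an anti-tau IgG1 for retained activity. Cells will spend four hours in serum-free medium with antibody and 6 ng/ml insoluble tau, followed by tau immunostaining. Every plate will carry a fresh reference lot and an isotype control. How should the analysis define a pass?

The assay judges activity by an intermediate, something continually acquired and destroyed. Intermediates can be plentiful merely because they are removed slowly. Thus the histone H3.3, usually a sign of rapid exchange on DNA, peaks at some sites of slow exchange, possibly because it lingers there.

Cellular tau is the intermediate between engulfment and digestion. A minimum-brightness rule could pass a lot with a damaged Fc while rejecting sound ones.

Active IgG1 can roughly halve staining in this system, whereas loss of Fcγ receptor binding roughly doubles it, apparently through poor degradation. Define activity as 1 − R, where R is tau spot area per viable cell divided by the isotype value. Test 0.01–10 µg/ml in three preparations, and pass lots whose lowering matches the reference within its normal variation and is reversed by receptor blockade.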